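A parasitologist would naturally assume that strong interferon stimulation gives the clearest test of whether a kinase keeps defence proteins off parasite vacuoles. Yet it can conceal the inhibition, possibly because plentiful protein swamps the kinase. Weak stimulation reveals it.

A pharmacologist might likewise expect signal to track receptor abundance. But removing nine tenths of the receptor US28 leaves about half its signal, probably because a little nearly saturates the downstream machinery. Both readouts understate substantial losses.

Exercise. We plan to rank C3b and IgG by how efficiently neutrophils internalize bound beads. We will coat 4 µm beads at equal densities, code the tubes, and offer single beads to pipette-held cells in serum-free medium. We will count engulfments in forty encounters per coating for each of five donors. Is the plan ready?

Solution. Every encounter is arranged to favour success, and under such conditions even a feeble input may produce the full response. Pipette delivery matches the strong interferon, and engulfment matches the nearly saturated signal. Perhaps through firmer contact, C3b can look identical to IgG, despite being less effective in suspension. The plan risks a false draw.

Here the delivery itself must change, leaving pipettes for mechanical measurements. Shake ten Atto647-oligonucleotide beads per cell for 15 minutes at 37°C, using coatings below the uptake plateau. Split on ice, give buffer or 1 µM complementary quencher for ten minutes, and fix. By cytometry, confirm that free beads go dark, then rank within donors by the fraction of mean cell fluorescence that survives quenching.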